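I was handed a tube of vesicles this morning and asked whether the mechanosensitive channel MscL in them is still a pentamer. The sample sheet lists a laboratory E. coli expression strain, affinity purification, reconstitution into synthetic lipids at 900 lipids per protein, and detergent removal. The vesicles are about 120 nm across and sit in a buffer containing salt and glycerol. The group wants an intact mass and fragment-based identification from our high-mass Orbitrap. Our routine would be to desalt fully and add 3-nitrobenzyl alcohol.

My first question is how much lipid has to come off each channel. If these were vesicles formed straight from the bacterial membrane, I would expect a few dozen lipids per protein and a tendency to clump. In that case I would use 5% glycerol, whose weak supercharging should be enough and whose stabilizing effect helps the spray last.

The sheet says 900 lipids per protein, though, in a synthetic bilayer. There is no protein crowding to manage, and there is about twenty times as much lipid to disperse. Our routine with the stronger agent fits, so I will follow it.

First, I will exchange the sample into ammonium acetate until the salt and glycerol are gone, then repeat the size measurement to make sure the vesicles survived. Shortly before spraying, I will add 0.1% 3-nitrobenzyl alcohol.

Next, I will pull a matched batch of emitters and mount each at the same distance from the inlet. Aperture sets droplet size, which affects supercharging, and I do not want that drifting between loads.

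For the survey, I will load our liposome tune file and leave the collision cell near 5 V. I will step up in-source activation until the channel's charge states separate from the lipid signal, stopping before the assembly breaks apart. I can then compare the measured mass with five copies of the construct, allowing for any lipids that stay attached.

After that, I will isolate a clean charge state and combine electron capture with collisional fragmentation, averaging until the fragments support an identification.

Finally, I will eject a subunit in a separate acquisition. If the precursor is a pentamer, I should find a monomer and a complementary tetramer whose masses and charges sum to it. I will report the stoichiometry when those checks agree.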